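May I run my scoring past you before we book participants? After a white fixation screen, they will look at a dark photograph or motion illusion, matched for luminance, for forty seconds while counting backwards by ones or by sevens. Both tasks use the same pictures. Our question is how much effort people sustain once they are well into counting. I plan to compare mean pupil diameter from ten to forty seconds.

Your window suits your question. Leaving out the first second causes trouble when you are comparing responses to briefly shown image categories, because it removes most of the short constriction to illusions. You are measuring sustained effort long after that transient has passed, with the same pictures in both tasks.

Remove blinks, subtract a resting baseline taken the same way for both tasks, and average from ten to forty seconds. Then compare sevens with ones within each participant. Go ahead with the late mean as planned.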